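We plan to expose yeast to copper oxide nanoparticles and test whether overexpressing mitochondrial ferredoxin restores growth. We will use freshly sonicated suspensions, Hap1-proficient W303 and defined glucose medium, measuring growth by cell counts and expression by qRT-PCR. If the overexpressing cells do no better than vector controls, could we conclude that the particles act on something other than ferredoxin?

Your negative would rest on one background in which the system of interest is running comfortably. Differences often stay hidden until that system nears its limit. Steroid-treated zebrafish larvae, for example, can have normal-looking muscle until warming sets them swimming, probably because idle fibres bear too little force to detach.

W303 may enjoy a comparable cushion, so you could exclude ferredoxin even if the particles damage it. Dissolved copper does attack this protein, yet overexpression gives no detectable rescue in W303. Protection appears in BY4741, with its defective respiratory regulator Hap1, and is suppressed when HAP1 is supplied. Particles may or may not follow suit, so you could report only that overexpression did not protect W303.

Add BY4741 to the pilot, at a dose that clearly slows its vector control. Steer clear of antioxidant-deficient hosts, where rescue can disappear or become hypersensitivity. Before ruling ferredoxin out in W303, test whether weakened alleles sensitize it to a particle dose that the wild type barely feels.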